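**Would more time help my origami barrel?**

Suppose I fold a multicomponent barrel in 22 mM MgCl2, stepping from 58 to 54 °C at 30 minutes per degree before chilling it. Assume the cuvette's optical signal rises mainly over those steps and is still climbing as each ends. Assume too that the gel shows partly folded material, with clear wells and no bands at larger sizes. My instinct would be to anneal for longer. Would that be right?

**Best answer:** Yes. Extra time is a known liability in some multicomponent origami when a ramp runs for days, mostly outside the folding temperatures, and adds aggregates with little extra monomer. Your gel would show no such buildup. Incomplete product together with a still-rising signal indicates that the barrel needs longer at the temperatures you are already using. Keep the initial denaturation and the quick chill, and recheck the product by gel and electron microscopy. Go ahead and increase each hold from 58 to 54 °C to an hour.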